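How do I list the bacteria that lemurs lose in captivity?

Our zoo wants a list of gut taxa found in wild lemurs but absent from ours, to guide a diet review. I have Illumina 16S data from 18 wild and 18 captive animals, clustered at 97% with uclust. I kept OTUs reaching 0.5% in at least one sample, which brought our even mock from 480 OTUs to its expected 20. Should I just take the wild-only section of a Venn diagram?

Best answer: Redo the table first, because your filter may have erased the taxa you want. A bacterium at 0.1% in every wild lemur and absent from the zoo is already gone. The mock gave no warning because all its true members are common.

Those 480 OTUs point to a processing problem. Take out non-16S reads, including PhiX, and replace uclust with mothur, UPARSE or a denoiser. Expect far fewer extras. Check that the mock's members are present, and whether leftovers are stitched together from them (chimeras) or match lemur libraries (likely contamination).

Discard OTUs with just one or two reads, then try a floor of 0.005% of the whole table's reads. Before looking at origin, see what each animal keeps above and below that floor. Relax it if believable OTUs common in a few individuals vanish.

Now rarefy and build your list at each cutoff, favouring taxa that stay wild-only throughout. Use foreign reads in the mock to gauge leakage before trusting trace detections, and describe missing taxa as "not detected".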